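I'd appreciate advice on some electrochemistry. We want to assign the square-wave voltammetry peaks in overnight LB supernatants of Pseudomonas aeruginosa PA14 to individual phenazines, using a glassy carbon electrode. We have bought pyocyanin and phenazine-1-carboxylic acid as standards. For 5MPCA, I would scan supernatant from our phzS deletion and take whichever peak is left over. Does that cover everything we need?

Your 5MPCA assignment is the only one resting on a genotype alone. Removing phzS leaves overnight LB supernatant without substantial 5MPCA in at least one P. aeruginosa strain, so the leftover peak could be something else. The better default is filtrate from E. coli expressing phzA-G, phzM and late-frameshifted phzS, which contains it. Outcomes vary between labs, so test both liquids by LC-MS at m/z 239.0815. Then scan the confirmed E. coli filtrate against an empty-vector blank and your two standards, and take your candidate peak from that comparison.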